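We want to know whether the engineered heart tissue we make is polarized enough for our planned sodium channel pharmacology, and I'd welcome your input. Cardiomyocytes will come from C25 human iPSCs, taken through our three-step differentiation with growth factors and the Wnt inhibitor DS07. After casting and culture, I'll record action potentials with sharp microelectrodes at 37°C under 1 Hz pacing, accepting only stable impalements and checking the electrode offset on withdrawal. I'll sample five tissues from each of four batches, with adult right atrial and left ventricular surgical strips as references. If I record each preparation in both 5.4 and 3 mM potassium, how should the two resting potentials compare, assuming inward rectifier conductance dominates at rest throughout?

The resting potential should be more negative in 3 mM potassium, by up to about 16 mV, in both the engineered tissue and the adult strips.

When inward rectifier conductance dominates, the membrane follows the potassium equilibrium potential. At 37°C, the Nernst shift is 61.5 × log(3/5.4), or about −15.7 mV. Assuming roughly 140 mM intracellular potassium, that takes the equilibrium potential from about −87 to −103 mV. Your measured values will sit positive to these because of small background inward currents.

Inward rectifier conductance also falls with external potassium, roughly as its square root, so you will lose about a quarter of it. Could that depolarize the tissue instead? It would need background inward current to rival the rectifier, which your assumption excludes. Here it should only trim the response, giving a hyperpolarization of roughly 10 to 15 mV. Ventricular strips will probably follow the Nernst prediction more closely than atrial strips, which have less inward rectifier current.

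For your pharmacology, the absolute diastolic potential is what sets sodium channel availability. Tissue resting around −75 to −80 mV in 5.4 mM would be in the adult range and polarized enough for a sodium-driven upstroke. Moving to 3 mM should relieve some inactivation, increase maximum upstroke velocity and weaken block by drugs that prefer inactivated channels, so compare drug effects between preparations at the same potassium concentration.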